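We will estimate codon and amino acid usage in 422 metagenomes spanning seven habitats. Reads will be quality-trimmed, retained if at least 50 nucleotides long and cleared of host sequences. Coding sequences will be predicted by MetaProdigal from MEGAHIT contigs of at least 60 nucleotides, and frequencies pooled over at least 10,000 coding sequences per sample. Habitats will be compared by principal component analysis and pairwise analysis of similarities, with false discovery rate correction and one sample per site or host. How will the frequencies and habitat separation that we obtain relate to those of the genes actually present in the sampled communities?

We will read the frequencies as close estimates of usage in each community's assembled genes, and clear separation as a real difference between habitats. At least 10,000 coding sequences provide roughly a million codons, making counting error negligible.

The main possible distortion is assembly, which misses rare organisms and collapses many copies of an abundant gene into one. Pooled frequencies are therefore not weighted by abundance. To erase or invent broad separation, this would have to shift composition about as much as the habitats differ. That is unlikely, because each sample still averages many genes from its own community, and contrasting habitats such as soil and gut differ by roughly ten or more percentage points in GC content. Very short contigs yield less reliable gene calls, but each contributes few codons.

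The major gradients and strong habitat separations should therefore reflect those of the sampled communities. We will report the values as usage among recovered genes, with exact frequencies and small distances between similar habitats treated as approximate.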